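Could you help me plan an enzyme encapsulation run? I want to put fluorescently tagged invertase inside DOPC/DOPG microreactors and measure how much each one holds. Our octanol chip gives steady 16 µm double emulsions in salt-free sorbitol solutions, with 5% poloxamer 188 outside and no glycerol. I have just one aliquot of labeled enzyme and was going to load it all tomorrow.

Save that aliquot until you know the compartments survive. Lacking glycerol, they can split open at 5% poloxamer while shedding octanol. Certain labs routinely get intact vesicles and others almost none, and the difference remains unexplained.

1. Rehearse briefly with fluorescent dextran and a membrane marker, counting vesicles that stay filled.
2. If they split, repeat with 0.1% w/v (1 mg/mL) outside.
3. If oil pockets then linger, try slowing confined flow toward 1 mm/s, adding lipid, increasing the DOPG share, or spinning for a minute at 2,000 × g. Only one setup supports these adjustments, so verify retention before loading enzyme.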